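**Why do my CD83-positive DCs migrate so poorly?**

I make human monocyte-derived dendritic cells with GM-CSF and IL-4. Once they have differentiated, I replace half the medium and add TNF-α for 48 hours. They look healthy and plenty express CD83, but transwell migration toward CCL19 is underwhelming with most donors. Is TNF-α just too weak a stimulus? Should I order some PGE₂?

**Best answer**

Get rid of the IL-4 before you buy anything. It suppresses the CCR7 that TNF-α should induce, and it can cost you up to nearly half your migration. As little as 1 ng/mL lowers the receptor, so your half change probably leaves too much. You can miss this with CD83, since cells can express it while lacking CCR7.

Next time, spin down the whole culture, including everything floating. Give the cells two or three generous washes in RPMI without cytokines. Replate for 48 hours in RPMI with 10% serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL. Don't swap in IL-13, which also suppresses CCR7.

The support for this is one lab's in vitro work, so try each donor with and without IL-4, plus an immature control. Stain CCR7, CD25 and CD83 together. Subtract each group's own no-chemokine migration, because IL-4 can inflate that background.

I can't tell you whether washing matches the effect of PGE₂, but it will show you what TNF-α can do unopposed.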